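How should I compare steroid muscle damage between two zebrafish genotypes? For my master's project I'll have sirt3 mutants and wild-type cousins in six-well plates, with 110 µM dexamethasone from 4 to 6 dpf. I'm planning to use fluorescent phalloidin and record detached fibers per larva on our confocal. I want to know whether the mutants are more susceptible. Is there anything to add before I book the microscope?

Add a final hour at 39 °C, with the fish awake, and fix right afterward. Dexamethasone alone turns on atrophy genes, but the fibers look normal, so you could have nothing to score. With heat, treated wild types show a little detachment and sirt1 mutants show more. It's a workable approach, with no guarantee for sirt3. Run drug and vehicle for both genotypes, keep a matching set at 28.5 °C, and count blind. How heat does this is unresolved, so write up any difference as susceptibility to detachment under heat challenge.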